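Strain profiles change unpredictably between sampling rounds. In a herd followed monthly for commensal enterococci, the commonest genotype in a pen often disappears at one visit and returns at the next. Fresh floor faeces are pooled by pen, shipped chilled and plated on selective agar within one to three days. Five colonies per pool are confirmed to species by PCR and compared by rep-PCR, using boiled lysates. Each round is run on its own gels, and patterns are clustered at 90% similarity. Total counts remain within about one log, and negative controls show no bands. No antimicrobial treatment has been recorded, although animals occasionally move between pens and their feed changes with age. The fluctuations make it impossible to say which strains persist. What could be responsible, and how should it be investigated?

The likeliest cause is that five colonies are too few, compounded by variation between gels. A strain making up 30% of a pool is missed 17% of the time, and one at 20% a third of the time, so persistent strains will seem to come and go despite stable totals.

I'd investigate in this order:

1. Check the typing first, because it is quickest. Round and gel are confounded, and boiled lysates give variable bands, so one strain can fall either side of 90%. If you stored isolates, retype 20 to 30 from before, during and after a disappearance, using purified DNA at equal concentration, one master mix and one gel. If the types merge, the turnover was technical. Include independent duplicates to set your cutoff, and a reference strain on every future gel.

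2. Test the sampling depth. Pick 30 colonies at random from a few pools, giving about a 95% chance of catching a strain that makes up 10% of the pickable colonies. If the missing types appear, you need more picks routinely. Compare within species, since a species shift can crowd out a genotype.

3. Test the pooling. One heavy shedder can dominate a pool, so collect two independent pools per pen on the same day. If they disagree even with deeper picking, homogenise equal weights from at least ten droppings, or sample identified animals.

4. Check the shipping delay. Enterococci survive chilling well, so this is less likely. Plate one pool on days one and three, and standardise the delay if the profiles differ.

5. Compare any remaining changes with movement and feed records. Real shifts should appear in both replicate pools, although diet would more likely cause lasting replacement than repeated returns.

If it remains unclear, sequence a few isolates from either side of a gap, then screen the intervening samples with strain-specific PCR. Test both faeces and whole-plate sweeps where available, because extra picks would not correct any bias in which strains form pickable colonies, though that may not be a problem with enterococci. From now on, freeze faeces and plate sweeps in 20% glycerol at −80°C, and call a strain lost only after two or three well-sampled negative visits.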